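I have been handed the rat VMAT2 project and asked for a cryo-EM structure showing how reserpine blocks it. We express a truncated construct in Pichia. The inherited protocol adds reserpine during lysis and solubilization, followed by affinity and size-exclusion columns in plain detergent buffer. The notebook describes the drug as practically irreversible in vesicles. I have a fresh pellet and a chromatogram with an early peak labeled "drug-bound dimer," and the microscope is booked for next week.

A rushed structure could get both halves of that label wrong. Reserpine earned its reputation in energized membranes, and after extraction and drug-free columns the pocket can be empty. The early peak could be VMAT2 stuck to a yeast complex, so it proves neither binding nor dimerization.

My most important change is to dose the purified protein. A proton gradient speeds reserpine binding, but the drug can bind without one. I will start with 100 µM for two hours on ice, keeping it in molar excess. Binding should then survive one drug-free size-exclusion run and concentration, which spares our stock. If we later want serotonin, that goes in last, at 1–10 mM for an hour on ice, and stays in for freezing.

Does the early dose earn its place? I will split the pellet, extract with and without drug, and overlay the profiles. I will check the large species for color and extra gel bands, then search its mass spectrometry data against the Pichia proteome. A yellow, multiband fraction would make me suspect cytochrome c oxidase.

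A homogeneous host complex might be worth keeping, since a transporter of about 50 kDa aligns poorly alone. If early drug promotes it, I will dose twice, first to get the particle and again to fill the site.

I need grids with and without the late dose so that I can compare pockets and conformations. For the early-only map, I will start from an empty, lumen-facing, partially occluded model. Bound reserpine should give a cytoplasm-open state, but I will build it only into convincing density. Any partner also needs colocalization, co-immunoprecipitation and a check for distortion against partner-free structures.

The support for all this is narrow, and other labs report mixed results. The doses are starting points, and late loading is established only for complexed VMAT2, so my paired maps must settle what happens here.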